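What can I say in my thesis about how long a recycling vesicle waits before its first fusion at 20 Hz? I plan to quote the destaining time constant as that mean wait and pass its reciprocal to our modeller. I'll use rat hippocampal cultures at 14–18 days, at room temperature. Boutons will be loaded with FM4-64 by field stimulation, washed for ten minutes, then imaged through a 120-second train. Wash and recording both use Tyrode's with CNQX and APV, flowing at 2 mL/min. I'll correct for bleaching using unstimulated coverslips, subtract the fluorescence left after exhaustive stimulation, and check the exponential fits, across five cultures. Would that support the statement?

For the time constant to equal the mean wait, each labelled vesicle has to lose essentially all its dye at its first fusion, and that dye has to leave the bouton promptly. Much of your design protects the fluorescence measurement itself. CNQX and APV suppress recurrent activity, unstimulated coverslips account for bleaching, and the final subtraction removes staining that cannot be released. None of these establishes that link between fusion and dye loss.

FM4-64 is lipophilic and takes time to leave a membrane. A vesicle that reseals quickly can keep some dye, while dye released into the surface membrane can linger or be taken up again by endocytosis during the train. Findings differ between labs on whether such retention appreciably slows destaining. Flow at 2 mL/min exchanges the bath, but does not guarantee rapid clearance from membranes and synaptic clefts, and the ten-minute wash only removes dye left from loading.

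Over 120 seconds at 20 Hz, vesicles have time to be reused, so some may need several fusions to empty. As an illustration, if each fusion removed half the remaining dye, you could see an excellent exponential with a time constant about twice the true wait. Good fits across five cultures would not expose that. I can't tell how large the error is in your boutons, but it would tend to lengthen the apparent wait and give your modeller too low a rate. A scavenger such as ADVASEP-7 would help clearance without guaranteeing that brief fusions empty a vesicle.

So I would report this result as the FM4-64 destaining time constant at 20 Hz and room temperature, and would not supply its reciprocal as a first-fusion rate. For that parameter, use a vesicular pHluorin reporter with bafilomycin under the same stimulation. Blocking reacidification leaves each vesicle bright after its first opening, so repeat fusions add essentially nothing. Normalize the rise to its stimulated plateau, and the area between that curve and the plateau estimates the mean wait you want to quote.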